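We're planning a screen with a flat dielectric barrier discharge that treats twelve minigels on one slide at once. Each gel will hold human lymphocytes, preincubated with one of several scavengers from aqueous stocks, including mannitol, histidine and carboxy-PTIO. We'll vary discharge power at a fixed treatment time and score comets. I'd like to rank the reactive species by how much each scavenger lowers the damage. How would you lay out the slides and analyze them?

Give every treated slide layout a twin that never goes under the discharge. Your electrode treats all twelve gels together, so the most important controls need a separate slide.

A scavenger can protect naked DNA and still damage cells when applied. Carboxy-PTIO protects plasmid almost fully, but 30 minutes at 37 °C after application from a 1 mM stock in distilled water puts embedded human lymphocytes at around 60% comet damage. That needs no plasma, so changing the source won't remove it. A simple ranking could put nitric oxide last however much it matters. Labs don't all get the same result, and in some other cells and assays this compound adds no damage or reduces it, so check it along with the rest of your panel.

1. On the unexposed slides, include buffer, every vehicle and every scavenger at its working dose. Run a positive control too, and keep the solutions from spreading between gels.

2. Use the same cell batch, agarose, incubation and handling for exposed and unexposed slides.

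3. Examine the raw unexposed scores before anything else. Replace or adjust any vehicle that exceeds buffer. Any scavenger that exceeds its vehicle is adding damage.

4. For such a scavenger, start by trying a weaker solution or less contact time. Success isn't assured, so repeat its unexposed gels. Confirm also that the new dose protects plasmid under your discharge, which establishes activity for naked DNA only.

5. Plot raw damage against power, including zero. Never shift a high curve down to the origin, because a flat, damaging treatment would then rank as your best protector.

6. For scavengers with clean unexposed gels, calculate the drop from the matching exposed vehicle gel at each power.

Rank those scavengers as you intended. Leave out any whose unexposed control is high or missing, and enter its target's role in cells as undetermined.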